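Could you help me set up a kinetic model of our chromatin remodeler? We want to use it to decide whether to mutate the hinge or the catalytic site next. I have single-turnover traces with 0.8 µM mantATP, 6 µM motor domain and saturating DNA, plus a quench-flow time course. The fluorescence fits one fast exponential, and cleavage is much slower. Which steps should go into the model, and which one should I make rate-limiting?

Most people would fit binding followed by slow chemistry. However, dimming from product release can cancel the brightening from a rate-limiting rearrangement, sending you after the wrong residues.

Before modeling, measure each available analog's diphosphate Kd on the DNA-bound motor. Repeat the traces with one whose Kd is well below 6 µM, so that retention, [E]/([E] + Kd), is high. If a slow rise appears at the cleavage rate, test ATPγS bearing that label, confirming negligible hydrolysis. If the rise persists, put a rearrangement before chemistry. If every product binds weakly, model release explicitly and leave the limiting step unassigned.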